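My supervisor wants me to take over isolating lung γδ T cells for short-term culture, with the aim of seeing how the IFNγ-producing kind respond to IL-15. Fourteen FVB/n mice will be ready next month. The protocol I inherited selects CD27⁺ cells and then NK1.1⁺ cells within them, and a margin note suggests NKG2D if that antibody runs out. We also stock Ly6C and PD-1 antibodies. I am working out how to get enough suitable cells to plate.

Two markers sound safer than one, but this pairing assumes C57BL/6J biology, where NK1.1 and CD27 both point toward IFNγ. In FVB/n they point in opposite directions. NK1.1 is higher on the CD27⁻ cells that favor IL-17, above all the Vγ6⁺ cells that form the lung's biggest γδ subset. Used alone, it would probably give me mainly those. Used after CD27, it throws away cells I need and may enrich whichever Vγ6⁺ cells slipped across the boundary. Removing that requirement is my most important edit.

The margin note goes too, since NKG2D leans toward CD27⁻ cells on either background. That leaves me with the following steps.

1. I will pool lungs. At around 5,000 sorted γδ cells each, fourteen give about 70,000, and well under that number will be available to plate because most lack CD27.

2. I will exclude debris, doublets and dead cells, then select CD45⁺ CD3⁺ TCRδ⁺ lymphocytes.

3. I will draw the CD27 line using a control containing every stain but that one.

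4. I will send all CD27⁺ cells to one tube, with or without NK1.1, and CD27⁻ cells to another as an IL-17-biased reference.

5. In a rehearsal beforehand, I will view NK1.1 and Ly6C against CD27, borrowing a C57BL/6J lung if possible. The strain difference rests on modest evidence, so I want to see it in our colony. I will also make sure that CD3-bright, PD-1-high cells, the likely Vγ6⁺ intruders, are rare in my product.

6. I will incubate samples of accepted and rejected cells for three hours in PMA, ionomycin and brefeldin A, then stain for IFNγ and IL-17A.

Ly6C deserves a test in that rehearsal, because Ifng and Tbx21 transcripts cluster in the CD27⁺ cells expressing Ly6c2. It stays only if the extra purity is worth the smaller harvest. I cannot claim that either NK1.1 fraction of CD27⁺ cells secretes more IFNγ, so I will keep both, and I will record the cultures as enriched for IFNγ producers.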